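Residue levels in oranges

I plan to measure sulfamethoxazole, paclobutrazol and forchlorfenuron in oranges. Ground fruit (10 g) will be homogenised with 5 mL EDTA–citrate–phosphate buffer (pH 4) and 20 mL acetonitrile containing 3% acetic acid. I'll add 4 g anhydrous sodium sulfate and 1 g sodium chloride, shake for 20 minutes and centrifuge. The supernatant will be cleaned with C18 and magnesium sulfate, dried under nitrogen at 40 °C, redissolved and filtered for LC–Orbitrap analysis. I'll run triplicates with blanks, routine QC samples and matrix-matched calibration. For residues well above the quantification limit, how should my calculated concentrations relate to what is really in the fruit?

I'll start with whether the phases separate properly. The fruit supplies roughly 8.5 mL of water and the buffer another 5 mL. Four grams of sodium sulfate could bind only about 5 g of water even as the decahydrate, so it cannot dry the mixture. It doesn't need to, though. Nominally about 2 M sulfate plus over 1 M sodium chloride is ample to salt out the acetonitrile, and magnesium sulfate removes more water afterwards. An organic layer differing from 20 mL by 1–2 mL would shift the results by only 5–10%.

Next I wonder whether an analyte gets left behind, since standards made in blank extract correct ion suppression but not extraction loss. Sulfamethoxazole is the most polar, but its pKa values of about 1.7 and 5.7 leave it mostly neutral at pH 3–4. Even a rough partition coefficient of five would put nearly 90% in the larger organic layer. Paclobutrazol and forchlorfenuron are more hydrophobic and should transfer at least as well, while C18 retains little of any of them from acetonitrile.

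Could they be lost during drying? None is appreciably volatile at 40 °C. Sulfamethoxazole's aromatic amine can condense with sugars or other carbonyl compounds, but most sugar stays in the aqueous layer, and a prompt, mild evaporation should cause only modest loss. A large loss would show in a QC sample spiked before extraction.

I expect your calculated concentrations to be close to the real concentrations of the parent compounds, probably slightly low, at roughly 80–100% of the true values. That assumes the calibration uses blank orange extract at the same strength, readings fall within its range, and the aliquot factors are applied. I would run the method as planned.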